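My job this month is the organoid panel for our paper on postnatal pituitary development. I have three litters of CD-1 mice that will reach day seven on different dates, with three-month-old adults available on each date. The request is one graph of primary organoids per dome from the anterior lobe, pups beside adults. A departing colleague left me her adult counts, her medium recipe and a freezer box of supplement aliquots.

Following her recipe alone would probably give me two similar bars, because a medium loaded with factors for adults restrains neonatal outgrowth. The graph needs four bars.

On each date I'll divide both suspensions between her complete medium and a lean version, which is the same supplemented base with only EGF, RSPO1, cholera toxin and SB202190 at her doses. Every dome gets 10,000 cells, matching feeds and a count before passage. The lean pair will carry the main age comparison, and I'll test the age-by-medium interaction with each suspension as its own match.

I expect the pup bar to climb steeply and the adult bar to stay put. The recipe hasn't been widely replicated, so I must see both things myself. A sinking adult bar would flatter the pups and send me to single-factor omissions, followed by a retest of the resulting mixture.

I'll also measure the starting SOX2-positive fraction so I can give yield per stem cell, and check that the organoids have SOX2 but no pituitary hormones.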